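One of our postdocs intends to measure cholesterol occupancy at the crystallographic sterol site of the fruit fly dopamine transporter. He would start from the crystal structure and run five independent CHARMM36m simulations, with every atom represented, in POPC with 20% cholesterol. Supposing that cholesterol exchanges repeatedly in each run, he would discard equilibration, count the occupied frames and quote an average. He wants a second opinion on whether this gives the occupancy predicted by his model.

Count the occupied frames in each run and average across runs, as he proposes. The plan is sound.

A known complication arises when monoamine transporters are simulated in coarse-grained Martini 2.2 with the ElNeDyn elastic network. A core-facing tyrosine swings into the membrane, cholesterol binding changes considerably, and modeling the core-facing state requires holding that residue inward. His simulations are atomistic and start from an experimental structure, which makes them the kind of reference used to judge coarse-grained side chains. If the coarse-grained flip is an artifact of that model, he is not using that model. If the outward orientation is real, any visits to it belong in his average.

He should fix a contact cutoff and a set of site residues beforehand, then score a frame as occupied whenever any cholesterol satisfies the rule. After dropping equilibration, he should calculate one fraction per run and take the standard error from the five fractions. He should leave the side chains free and report the mean as the CHARMM36m occupancy at 20% cholesterol.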